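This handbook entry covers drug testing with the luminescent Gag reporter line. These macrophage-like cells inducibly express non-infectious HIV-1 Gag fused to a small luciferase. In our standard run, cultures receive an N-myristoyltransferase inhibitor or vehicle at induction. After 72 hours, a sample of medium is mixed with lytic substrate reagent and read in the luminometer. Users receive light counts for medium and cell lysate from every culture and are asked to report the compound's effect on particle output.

The luciferase is attached to Gag itself, so it glows whether or not Gag is in a particle. When myristoylation is blocked, unassembled Gag can apparently leave cells in soluble form. Counts in medium may therefore rise while particle output collapses, just as p24 ELISA readings can. Step 3 is what distinguishes these outcomes.

1. Choose a dose that lowers incorporation of a clickable myristate analog while preserving viability. Dying cells release Gag, and even doubling a tolerated dose can be toxic.
2. Remove debris at 3,000 g for 10 minutes. Read an aliquot and label it "total supernatant Gag reporter", since it includes both forms.
3. Spin the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal proportions of every pellet for Gag. Particles cross the cushion while soluble protein stays behind, so this measures particle output.
4. Divide total, pelleted and cellular Gag by their matched vehicle values. A raised total, reduced pellet and steady lysate indicate blocked assembly with soluble release. Medium and lysate alone would suggest better budding.
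5. If a pellet is empty, spike treated medium with vehicle medium and repeat the spin. The band should return, showing that particles can be recovered.
6. Add 1% NP-40 to a separate vehicle sample before spinning to test whether pelleting depends on membranes.
7. Test whether a proteasome inhibitor restores particles, which would implicate degradation. Image the cells as well, expecting an assembly block to remove Gag clusters that colocalize with CD81.
8. Assay the layer above the cushion to confirm soluble Gag, whose exit route is unknown.

Total antigen can rise roughly threefold, but that guide rests on one engineered Gag–GFP line. Establish the size for this reporter, and do not assume an increase in primary macrophages, with myristoylation-site mutants or with other assembly inhibitors.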